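# Choosing apo or cofactor-bound crystals for a fragment screen

In a crystallographic fragment screen of human deoxyhypusine synthase without its cofactor NAD, false events swamp the PanDDA analysis. The apo form is tempting because it leaves the NAD pocket open, diffracts well and keeps its overall architecture. However, its NAD-binding loops are disordered, and they are the main source of false events. Others come from a partly ordered N-terminus. Co-crystallizing with NAD orders the loops and makes the screen interpretable, so include it even when hits anywhere on this enzyme are welcome.

Whether this extends to other enzymes and cofactors, or to soaking NAD into apo crystals, is not established.

For a new target, compare density and B-factors around the cofactor site in a few apo and cofactor-bound crystals.

- If the cofactor orders the loops, co-crystallize with it.
- If apo loops are ordered and consistent, try an apo pilot.
- If both are disordered, try another construct or crystal form.
- If you cannot compare, include the cofactor.

A workable recipe for deoxyhypusine synthase is to supplement 20 mg/mL protein with 5 mM NAD, then mix it 1:1 with mother liquor to grow crystals. Dilute 1 M fragment stocks in DMSO tenfold with mother liquor to give 100 mM fragment and 10% DMSO, soak for 24 hours, and flash-cool two crystals per fragment.

Make the search model as complete as the density allows, since this costs little. Whether completing the model or clustering similar datasets can rescue existing apo data is not established.

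Not every mobile region spoils a screen. This enzyme's N-terminal ball-and-chain motif stays partly flexible with NAD, and fragments are still found near it. Inspect leftover density beside a ligand before dismissing it, since fragments can stabilize a real alternative conformation.

Including the cofactor means giving up its pocket, although in this enzyme fragments still bind in the rest of the active site and its entrance tunnel. For a ubiquitous, tightly bound cofactor, that may be a small loss, on the untested argument that ligands mimicking it would be unselective. If that pocket is your target, use apo crystals and start with a pilot. Otherwise, when the cofactor orders the loops, screen the cofactor-bound form.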